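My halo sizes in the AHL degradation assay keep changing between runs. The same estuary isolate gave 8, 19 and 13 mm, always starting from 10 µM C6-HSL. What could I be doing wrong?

The likeliest cause is variation in the reporter plates, since halo size depends on agar depth, lawn density and reading time as well as on AHL. Look back at your 10 µM standards, if you ran them. If they rose and fell with the samples, suspect the plates or stock. If they held steady, suspect the culture or its pH.

1. The plates may differ between runs. Pour measured volumes on a level surface, such as 20 mL of base and 5 mL of soft agar. Add a fresh overnight reporter culture at a fixed density, about 1 in 100, with the agar at 45°C. Keep the drying time, well size and loading volume constant, and read after 24 hours at 28°C.

2. The isolate may be at a different density or growth stage each time. Use precultures of the same age, wash and adjust the cells to an OD600 of about 1, and sample at fixed times, such as 0, 3, 6 and 24 hours.

3. The pH may be drifting, and C6-HSL hydrolyses increasingly quickly above about 7.5. Buffer with 50 mM MOPS at pH 6.8, check the final pH and incubate a sterile AHL control alongside.

4. The AHL may be changing before or after the incubation. Keep single-use stock aliquots in dry DMSO or acetonitrile at minus 20°C, and spike one batch of medium for all tubes. Filter samples and load or freeze them promptly, because degradation can continue while they wait.

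For the next run, test three independent cultures and load each onto three plates, with 10, 3 and 1 µM standards on every plate. Differences between plates for the same sample reveal assay variation, while differences between cultures on one plate point to the incubation.

Plot diameter against log concentration and report AHL remaining relative to the sterile control, which compares across days much better than millimetres. If that is still too noisy, use a liquid reporter assay or LC-MS.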